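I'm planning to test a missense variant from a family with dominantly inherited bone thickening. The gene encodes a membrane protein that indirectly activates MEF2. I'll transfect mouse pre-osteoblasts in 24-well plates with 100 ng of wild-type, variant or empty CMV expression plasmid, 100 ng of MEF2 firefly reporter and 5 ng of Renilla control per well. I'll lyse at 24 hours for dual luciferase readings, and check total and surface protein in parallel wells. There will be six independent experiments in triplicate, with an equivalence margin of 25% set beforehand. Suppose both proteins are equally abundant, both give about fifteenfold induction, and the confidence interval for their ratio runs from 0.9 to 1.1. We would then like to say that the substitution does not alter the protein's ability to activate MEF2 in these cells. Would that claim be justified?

An interval of 0.9 to 1.1 from six independent experiments sits well inside your margin, so imprecision is no obstacle. Matching total and surface protein would also exclude a difference in activity being offset by a difference in abundance. The two plasmids would really be giving the same reporter output. But would that output change if one protein were more active?

Nothing in the design shows that it would. A CMV promoter can drive expression far above the natural level, and your protein reaches MEF2 through intermediates that are present in limited amounts. Once any of those steps is fully engaged, extra activity upstream produces no extra light. Fifteenfold induction shows that the pathway responds, but fifteenfold might also be its ceiling. Renilla normalization cannot reveal this, and replication would only measure the ceiling more precisely.

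Suppose, for illustration, that wild type gives half its maximal response at 5 ng, and the variant is three times as potent. On a simple saturating curve, 100 ng would give about 95% and 98% of maximum, a ratio of 1.03. You would declare equivalence despite a threefold difference. At 2 ng, the same proteins would give about 29% and 55%. This matters particularly because increased activity is a plausible cause of a dominant disorder, and a ceiling would conceal it. You could end up dismissing the family's actual disease mechanism.

I can't tell whether your assay is saturated, but this result alone would not justify the claim. It would show only equal activation at 100 ng and 24 hours. I would titrate both plasmids from about 1 ng to 200 ng, holding total DNA constant with empty vector, and repeat your protein measurements at doses where the response is clearly still rising. If the ratio stays within your margin there, at matched protein levels, you can say that the substitution does not appreciably alter MEF2 activation in these cells.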